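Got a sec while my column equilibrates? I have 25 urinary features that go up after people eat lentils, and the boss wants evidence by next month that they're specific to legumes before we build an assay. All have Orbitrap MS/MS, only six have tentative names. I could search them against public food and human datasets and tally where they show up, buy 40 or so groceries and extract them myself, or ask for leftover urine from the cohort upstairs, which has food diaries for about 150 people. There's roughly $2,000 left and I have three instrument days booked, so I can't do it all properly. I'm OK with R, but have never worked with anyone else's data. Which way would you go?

I'd go with the cohort urine, because it tests specificity in people eating mixed diets. Groceries miss metabolites formed in the body, and public data rarely have good diet records.

- Ask today about consent and whether the diaries cover the 24 to 48 hours before collection.
- Pick about 80 samples across lentil eaters, other legume eaters (including soy and peanuts) and nonconsumers.
- Run them randomized over two days with pooled QCs, blanks and a known positive, keeping day three spare.
- Normalize for dilution, rank features by ROC area, and check tea, cocoa and fruit as confounders. Buy standards for the best two or three named candidates.

If access stalls or fewer than about 15 people ate legumes, search all 25 in foodMASST and run a small grocery panel as provisional evidence.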